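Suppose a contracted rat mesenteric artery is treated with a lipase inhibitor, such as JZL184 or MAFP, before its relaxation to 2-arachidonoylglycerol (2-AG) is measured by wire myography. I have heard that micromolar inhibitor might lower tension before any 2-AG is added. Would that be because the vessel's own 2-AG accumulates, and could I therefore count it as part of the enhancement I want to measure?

Relaxation may occur above 300 nM JZL184 or 30 nM MAFP, but its size and threshold are unsettled. Its cause is unknown, so you cannot assign it to accumulated 2-AG.

Let T₀ be the initial phenylephrine tone and T the tone remaining. Measured relaxation is R = (T₀ − T)/T₀. As a simple accounting, R = A + D + I, where A is the response to added 2-AG, D is drift with vehicle and I is relaxation from the inhibitor itself. Subtracting the vehicle curve removes D and leaves ΔA + I. That difference measures enhancement only when I is negligible. Resetting the baseline cannot restore contraction already lost.

So keep I small by using 300 nM JZL184 or 30 nM MAFP for 40 minutes, either of which suffices to enhance 2-AG relaxation. Estimate I in a few contracted pairs given only inhibitor or matched vehicle, followed through the incubation and a full curve's duration. If inhibitor costs extra tone, lower it and retest. If it does not, read the difference between your 2-AG curves as enhancement.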